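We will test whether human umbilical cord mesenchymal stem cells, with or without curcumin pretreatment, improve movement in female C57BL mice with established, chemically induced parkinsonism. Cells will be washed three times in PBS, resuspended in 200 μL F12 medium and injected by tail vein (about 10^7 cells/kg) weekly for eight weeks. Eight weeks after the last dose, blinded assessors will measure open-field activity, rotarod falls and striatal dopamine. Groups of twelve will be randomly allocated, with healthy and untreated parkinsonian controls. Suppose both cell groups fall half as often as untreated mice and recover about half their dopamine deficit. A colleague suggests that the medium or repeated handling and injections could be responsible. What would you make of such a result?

If crediting the cells proved wrong, the gap would be that your untreated mice received neither medium nor injections, which blinding and randomisation cannot correct. So your colleague's suggestion deserves sizing up.

F12 contains ordinary nutrients, and 200 μL supplies roughly a microgram of the dopamine precursor tyrosine, trivial beside a mouse's daily intake of many milligrams. It would be cleared or metabolised long before testing. Three washes also make meaningful carryover of serum or free curcumin unlikely.

Handling can alter anxiety and open-field activity, and perhaps rotarod performance a little. To explain your result, however, eight brief episodes of restraint would have to restore half the dopamine deficit, with the effect still present two months later. That is implausible. Spontaneous recovery can occur after chemical lesions, but your concurrent untreated group accounts for it.

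I would read this as a real benefit of the cell treatment, with the dopamine measurement supporting the motor result. An F12-injected group would close the formal gap, and I would expect it to resemble the untreated mice. Since both cell groups improve equally, there is no evidence that curcumin adds anything, and these measurements don't establish engraftment or neuronal replacement.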